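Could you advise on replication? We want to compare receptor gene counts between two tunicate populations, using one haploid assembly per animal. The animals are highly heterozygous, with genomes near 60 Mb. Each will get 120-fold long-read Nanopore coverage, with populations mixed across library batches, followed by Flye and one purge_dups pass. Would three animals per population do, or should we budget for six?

Batch effects would be most people's concern, but mixing the populations across batches deals with that.

Before choosing a number, consider that you are counting from reconstructions whose inputs hold two versions of each item. Where versions differ enough, they get built separately and interrupt their surroundings. Tidying the product can miss extras and cannot close the interruptions, and replication won't average away a consistent bias.

For you, surviving alleles would inflate receptor counts, while contig breaks could split genes. The more heterozygous population might appear to have an expansion, with six animals as easily as three.

Pilot one animal from each population. If a single purge gives low BUSCO duplication and adequate contiguity, proceed. Otherwise, use the flagged allelic contigs, or haplotigs, to remove reads. Align to the whole assembly with LAST and last-split, discard only reads assigned to haplotigs, and reassemble from scratch. Reset the coverage cutoffs and repeat until purge_dups finds none.

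For each animal, choose the round that best balances contiguity and BUSCO duplication without appreciable loss of completeness. It may not be the last. Map the unfiltered reads back, expecting mostly full depth, and polish before counting. Start with three per population processed this way, and let the variation among them determine whether you need more.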